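A two-iron, two-sulfur cluster adds about 175 daltons to its protein, so you can watch enzymes build it by mass spectrometry. The customary spray buffer, ammonium acetate, gives clean spectra while slowing the assembly, possibly by competing for iron. A weak competitor can prevail through numbers alone. Keep that in mind for our next problem.

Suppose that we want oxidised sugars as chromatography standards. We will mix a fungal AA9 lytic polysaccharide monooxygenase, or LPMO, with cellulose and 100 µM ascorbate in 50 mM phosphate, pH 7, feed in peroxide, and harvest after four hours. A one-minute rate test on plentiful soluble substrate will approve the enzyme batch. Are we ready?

Again, the medium vastly outnumbers the reactants, which lets minor chemistry interfere. Phosphate stands where acetate stood, and our quick test could reassure us as falsely as those clean spectra. We could approve the batch and harvest very little.

That is because phosphate can slow an LPMO's copper reduction tenfold and shorten its life under peroxide, while sparing the initial rate. Slow reduction costs product only when re-reduction limits turnover, as it may on poorly accessible cellulose. So pilot the actual preparation in both phosphate and MOPS. Compare early slopes, vary ascorbate from 25 to 800 µM to probe reduction, and see whether fresh enzyme restarts a stalled reaction. Then scale up in the buffer that sustains production.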